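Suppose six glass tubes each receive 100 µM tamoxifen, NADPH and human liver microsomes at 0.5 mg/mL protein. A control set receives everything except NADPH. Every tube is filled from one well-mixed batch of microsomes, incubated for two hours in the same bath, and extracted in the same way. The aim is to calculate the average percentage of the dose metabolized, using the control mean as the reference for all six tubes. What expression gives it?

Start by accounting for the dose, D. A control tube yields C = D − B, where B is the drug lost without metabolism. An active tube yields P = D − A − M, where A is its own background loss and M is the NADPH-dependent depletion. Subtraction gives:

C − P = M + (A − B).

The difference therefore measures M whenever the two background losses agree. They can disagree when the control comes from another preparation. Human liver and Chinese hamster ovary cell microsomes, for example, differ in tamoxifen loss by tens of percentage points, enough to account for a whole apparent turnover.

Here all the tubes contain one batch and receive identical handling. Whatever removes the drug in the background, its expected size is the same throughout, and A − B drops out. The expression becomes:

Percent depleted = 100 × (mean C − mean P) / D.

Use the one control set for all six replicates as planned. Give the result with its scatter and the measured concentrations, calling it unresolved only if the difference lies within that scatter.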